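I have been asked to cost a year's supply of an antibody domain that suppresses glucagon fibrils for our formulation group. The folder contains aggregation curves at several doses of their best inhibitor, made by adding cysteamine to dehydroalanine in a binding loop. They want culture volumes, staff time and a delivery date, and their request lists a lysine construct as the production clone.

First I must base the estimate on the chemically modified protein, because every dose in the folder belongs to it. Its potency might depend on the D epimer or a rearranged loop, and encoding lysine guarantees neither. With so little precedent, I cannot justify a correction factor. I will cost precursor expression, both reactions, purification losses and batch assays. I will also schedule one shared titration of parent, adduct, plain lysine mutant and identically processed lysine mutant. The cheaper quotation becomes valid only if plain lysine matches in potency and mechanism.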